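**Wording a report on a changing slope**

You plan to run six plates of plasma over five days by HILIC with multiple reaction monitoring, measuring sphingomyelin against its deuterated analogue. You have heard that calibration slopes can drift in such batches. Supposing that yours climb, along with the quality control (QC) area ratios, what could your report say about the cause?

**What you can state.** Drift is known to occur in large batches of this kind, most often for sphingolipids, even with a matching deuterated standard. Give its size and say that the QCs followed it.

**What remains open.** The response ratio may change with run time, or plates may differ in preparation, for example in how much internal standard they receive. Present these as possibilities. Successful recalibration cannot distinguish them, because it helps with either when samples and calibrators shift together.

**How to narrow it down.** Reinject sealed aliquots of one calibration series and one pooled QC extract early, midway and late. Movement in both points toward a change during the run. Steady reinjections alongside differing plates point toward preparation. Movement in slopes alone casts suspicion on the calibrators, and recalibrating could add error.

**What to do.** Include a curve and six evenly spread QCs on every plate. Where slopes and QC ratios track each other, quantify from the nearest curve, since pooling preserves the trend. Report the QC coefficient of variation under both first-curve and nearest-curve calibration.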